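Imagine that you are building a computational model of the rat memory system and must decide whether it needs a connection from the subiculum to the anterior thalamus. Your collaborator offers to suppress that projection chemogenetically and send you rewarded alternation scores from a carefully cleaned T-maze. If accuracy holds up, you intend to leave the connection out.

You could delete a connection the brain really uses. Cleaning leaves each arm's seams and scuffs, and a partly impaired rat can get by on those. So ask for an additional condition, practiced for at least four sessions before any dosing. Between sample and choice, your collaborator rotates a cross maze unpredictably through 90° or 180°, re-forms the T, starts the rat from the same spot in the room, and rewards the unvisited room location. Now the scuffs are useless. Let good performance count against your connection only if it convincingly survives that condition too.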